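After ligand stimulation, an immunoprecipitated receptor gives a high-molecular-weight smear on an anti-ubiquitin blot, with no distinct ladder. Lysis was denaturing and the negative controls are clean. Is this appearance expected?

Yes, a smear is exactly what you would expect from a ubiquitinated receptor. Individual molecules carry different numbers of ubiquitins on different lysines, in chains of varying length and linkage. Each ubiquitin adds only about 8.5 kDa, a step that resolves poorly on a large protein, and any variable glycosylation blurs the spacing further. Distinct ladders are mostly seen with small, uniform substrates.

Denaturing lysis and clean controls also make a good case that the ubiquitin is attached to the receptor itself, since noncovalent partners should have been stripped away. The signal should begin around the size of the mature receptor, extend upwards and increase with ligand.

To quantify it, integrate the same region of each lane on an unsaturated exposure and normalise to the receptor recovered in that IP. A parallel gel or two-colour detection is preferable to stripping, which can leave signal behind or remove protein. The receptor blot may show little or no smear, because often only a small fraction is modified at once. A time course of 0, 2, 5, 15, 30 and 60 minutes will usually catch the peak before degradation reduces recovery.

For consistent repeats, keep 10 to 20 mM fresh N-ethylmaleimide in the lysis and dilution buffers to inhibit deubiquitinases. A 3 to 8% Tris-acetate gel with wet transfer helps recover the largest species, and it is worth keeping the very top of the gel when you assemble the transfer.

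The smear alone cannot distinguish polyubiquitin chains from single ubiquitins on many sites. If that matters for your next step, probe with K48- and K63-specific antibodies, or treat the washed IP with linkage-selective deubiquitinases such as OTUB1 for K48 and AMSH for K63. Wash out the N-ethylmaleimide first, and include the broadly active USP2, which should remove the smear. To identify the modified lysines, use mass spectrometry for diglycine remnants.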